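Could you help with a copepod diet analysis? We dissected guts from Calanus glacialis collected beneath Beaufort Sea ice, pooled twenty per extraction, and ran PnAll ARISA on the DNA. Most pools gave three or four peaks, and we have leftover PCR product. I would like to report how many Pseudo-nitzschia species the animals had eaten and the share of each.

Establish which gut peaks are Pseudo-nitzschia before tallying any prey. Copepods feeding under ice may also swallow Fragilariopsis oceanica, which PnAll amplifies at 190 bp. Taking the whole trace at face value would then lengthen your prey list and understate each real species' share.

1. Clone and sequence leftover product to identify recurring peaks and measure your instrument's sizing offset. Keep single-base resolution.
2. Sort peaks into verified Pseudo-nitzschia, F. oceanica and unknowns. Give unknowns no genus, because other cold-water diatoms may amplify too.
3. Count verified species per pool, merging the 150 and 151 bp genotypes of P. seriata. Include unknowns only in an upper estimate.
4. Divide each verified species' signal by the sum for verified species. A pool containing only 190 bp has zero detected species and undefined shares.
5. List the other two categories as fractions of total signal. Sequence any unknown whose inclusion in the denominator changes your interpretation.

These shares describe amplified ITS1 copies that survived digestion, so avoid presenting them as cells eaten.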